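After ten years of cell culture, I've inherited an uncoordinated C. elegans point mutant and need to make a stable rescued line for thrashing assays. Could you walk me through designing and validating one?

I would insert a single copy of the wild-type gene at a defined site, using CRISPR or MosSCI. Ordinary DNA injection produces multicopy extrachromosomal arrays, which are mosaic and unstably inherited, rather like a transient transfection. First sequence the allele, confirm that it is recessive (an added copy may not rescue a dominant one), outcross to N2 four to six times, and freeze stocks.

Clone the genomic gene with its introns, about 2 to 3 kb upstream and its own 3' UTR, checking WormBase for isoforms and operon membership. Test it as an array by injecting the gonads of 20 to 30 young adults with about 10 ng/µl construct, 2.5 ng/µl myo-2p::mCherry and carrier DNA to 100 ng/µl. Keep three lines that transmit to the F2. Injection takes practice, so consider a neighbouring worm lab or a service.

Once it rescues, insert it on a different chromosome from your gene, for example at the ttTi5605 site on II. Choose hygromycin selection, since unc-119 selection itself affects movement. Verify both junctions and the insert, then cross it into the mutant using transgenic males, as uncoordinated males often mate poorly. Make both loci homozygous, genotyping with a primer outside the construct to distinguish the native allele. Allow two to three months.

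Compare N2, the mutant, two independent rescued lines and the insertion alone. Use synchronised, well-fed, day-one adults raised at 20°C. Let each settle in M9 for a minute, film for 30 to 60 seconds, and score blind, with about 20 worms per genotype on each of three days. Define a thrash beforehand, because conventions differ twofold. Both rescued lines should approach N2.

If you only need to prove causation, CRISPR correction of the point mutation is quicker and cleaner, and it also handles dominant alleles and very large genes. If rescue needs higher expression, integrate an array and outcross again.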